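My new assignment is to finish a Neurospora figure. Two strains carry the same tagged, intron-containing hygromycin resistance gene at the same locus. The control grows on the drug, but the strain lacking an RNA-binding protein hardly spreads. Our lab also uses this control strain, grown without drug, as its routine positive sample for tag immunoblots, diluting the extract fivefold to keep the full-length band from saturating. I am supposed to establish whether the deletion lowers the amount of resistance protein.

Most people would simply grind up these two strains and compare their extracts, and that is my inclination too. Before ordering anything, I should ask whether the control will give me a band to compare against.

Drug resistance alone would not promise one. A poorly spliced marker can supply enough enzyme for growth while remaining invisible on a membrane. Under those circumstances, I would tune the intron through several strengths and blot an intermediate version, even if it let both strains grow.

Our control, however, makes so much full-length protein from this exact cassette that we dilute it. Detection is already established, and rebuilding the intron would gain me nothing. The straightforward comparison stands.

First, I will start three separate liquid cultures of each strain without hygromycin and harvest them at comparable stages. I will freeze the mycelium, grind it cold and save some powder for RNA.

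Next, I will extract with protease inhibitors, measure total protein and bring all samples to the concentration we normally use for the diluted control. The gel will carry equal loads, an untagged strain and a twofold dilution series of control extract to define the linear range.

After transfer, I will record a total-protein stain and probe for the tag. For each lane, I will divide the background-subtracted full-length signal by the stain signal, then express it relative to the control mean. If the deletion gives no band, I will report an upper bound from the dilution series.

Finally, I will run intron-flanking RT–PCR on DNase-treated RNA from the saved powder, with controls lacking reverse transcriptase. That will tell me whether any protein loss comes with intron retention. The growth, protein and RNA panels can all use the same pair of strains.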